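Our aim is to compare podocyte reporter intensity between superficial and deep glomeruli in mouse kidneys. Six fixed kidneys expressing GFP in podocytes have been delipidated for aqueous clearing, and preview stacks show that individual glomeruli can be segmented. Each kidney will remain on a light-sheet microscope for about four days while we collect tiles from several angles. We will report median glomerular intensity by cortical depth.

**Preparation.** The matching solution, embedding gel and chamber fluid will all contain 1% (w/w) EDTP, sold as Quadrol. Repeated views bleach GFP, and days at room temperature dim it further, so acquisition time could distort the depth profile even with gentle illumination. EDTP limits both losses and brightens cleared tissue by somewhat less than half.

By weight, the solution will comprise 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. After checking its refractive index, we will incubate kidneys in the dark at 25 °C until transparent, renewing it daily. We will embed them in 2% agarose made in this solution and set at 4 °C.

**Validation.** The benefit over several days is not well quantified. We will therefore rehearse on adjacent slices with and without EDTP, including a pH-matched control for its alkalinity. Retention will be the last background-subtracted reading divided by the first after equilibration.

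**Reporting.** Since some loss will remain, we will minimize exposure, repeat the opening tile last and report its retention beside each profile.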